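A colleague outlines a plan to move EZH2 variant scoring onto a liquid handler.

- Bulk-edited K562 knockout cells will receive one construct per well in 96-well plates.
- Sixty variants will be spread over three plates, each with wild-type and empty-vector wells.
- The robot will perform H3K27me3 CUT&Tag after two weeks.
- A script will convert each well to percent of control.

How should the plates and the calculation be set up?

The main change is to reserve wells on every plate for a catalytically dead rescue, such as EZH2 Y731F. Bulk K562 knockouts hold more H3K27me3 by CUT&Tag at two weeks with empty vector than with Y731F. A script that takes empty vector as its floor will then oversubtract from variants sharing the dead rescue's background. Weak variants can be called inactive, and extra replicate wells will only make the wrong value more precise.

Keep the empty-vector wells, since you need both controls to learn the size of the gap in plate format. Use one backbone and one selection schedule throughout, match expression, and flag variants that fail to express or assemble normally.

Have the script calculate 100 × (S_well − S_dead)/(S_WT − S_dead), using normalized signals and the control means from the same plate. It should process empty-vector wells as samples and leave negative values unclipped.

Where the two controls agree, either can be the floor. Where empty vector is higher, anchor the plate on Y731F and print the empty-vector score in the plate report.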